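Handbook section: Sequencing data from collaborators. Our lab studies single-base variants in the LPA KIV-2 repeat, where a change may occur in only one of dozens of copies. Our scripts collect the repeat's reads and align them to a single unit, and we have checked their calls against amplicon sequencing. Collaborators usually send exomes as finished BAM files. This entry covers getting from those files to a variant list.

1. Compare the headers with our validated aligner, version, options and reference. Even a reimplementation of BWA-MEM counts as different.
2. Unless everything matches, obtain raw reads, or group the entire BAM by read name and export paired FASTQ. A regional slice misses reads placed elsewhere.
3. Remap everything to the whole genome with our pipeline, then extract. Single-unit realignment cannot recover missing reads, and intruders from neighboring kringles become false variants.
4. Waive remapping only when a subset processed both ways gives matching calls. Otherwise, our accuracy estimates may not apply.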